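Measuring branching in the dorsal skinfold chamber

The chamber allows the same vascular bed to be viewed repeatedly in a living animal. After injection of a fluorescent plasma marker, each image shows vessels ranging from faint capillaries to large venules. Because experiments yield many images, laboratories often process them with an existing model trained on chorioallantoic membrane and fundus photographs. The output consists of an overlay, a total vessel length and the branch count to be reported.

Most people glance over the overlay and check that length matches a hand tracing. Both checks can pass with branch counts roughly ten times too high, because the model can draw many short false connections within one thick vessel.

Begin instead with the broadest vessels. Mark their forks unaided, then enlarge the overlay. Loops inside a lumen and repeated markers on a fork are errors. Where these are frequent or unequal between groups, count manually, retrain, or report validated length. The size of the excess is poorly established, so measure it in your own images.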